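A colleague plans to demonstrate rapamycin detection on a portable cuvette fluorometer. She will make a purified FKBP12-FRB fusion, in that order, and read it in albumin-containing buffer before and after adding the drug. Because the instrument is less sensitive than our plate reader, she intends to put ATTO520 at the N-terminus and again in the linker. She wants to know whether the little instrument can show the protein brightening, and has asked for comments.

A quick trial could blame the fluorometer for a small change caused by the construct. Although two dyes can benefit antibody sensors, a second one in this fusion's linker cuts the fold response to rapamycin. Her order is also the weaker choice, since a lone N-terminal dye responds more with FRB leading.

She should make FRB-FKBP12 with one N-terminal ATTO520 and a bare linker, then divide its fluorescence with 1 µM rapamycin by that with solvent alone. About 1.5-fold brightening is the expected result, and she should judge the instrument by whether it resolves that change.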